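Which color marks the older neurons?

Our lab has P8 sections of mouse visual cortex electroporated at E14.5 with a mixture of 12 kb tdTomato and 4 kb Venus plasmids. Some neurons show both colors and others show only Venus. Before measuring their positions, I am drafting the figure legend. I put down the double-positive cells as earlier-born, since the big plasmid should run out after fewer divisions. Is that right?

Expect the reverse. Double-positive neurons should tend to be later-born and more superficial, with Venus-only neurons earlier-born and deeper. The likely reason is that the progenitor zone behaves like a gel. Your 12 kb construct stays near the ventricle, among cells still producing neurons, while the 4 kb one also catches older cells already departing.

Compare the groups' distances from the pia within each brain, expecting heavy overlap and a shift of tens of micrometers. The evidence is limited, so swap the fluorophores to exclude a brightness effect.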